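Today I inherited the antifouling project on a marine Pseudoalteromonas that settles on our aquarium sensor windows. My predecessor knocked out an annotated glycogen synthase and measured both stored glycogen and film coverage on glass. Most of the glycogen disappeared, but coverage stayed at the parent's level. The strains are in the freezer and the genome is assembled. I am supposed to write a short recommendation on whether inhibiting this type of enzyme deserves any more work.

My first impulse is to say no, but I only know that this copy fills the store. A second synthase could contribute almost no measurable glycogen and still govern settlement. PPK1A plays that sort of role in Acinetobacter baumannii biofilm, although PPK1B matters more for total polyphosphate.

So I need a protein similarity search, a list of other routes to glycogen, and the identity of the deleted copy. Then I will knock out each paralog and score coverage whatever its glycogen level, combining knockouts if the singles look normal. Colony variants and passage numbers must match.

With an inhibitor verified on every purified isoform, at a dose that spares growth, I can compare treated and vehicle cultures of all strains. My two-way ANOVA will be coverage = genotype + treatment + interaction, with Tukey comparisons. I want a mutant that resembles the treated parent, responds no further despite being above the detection floor, and recovers when complemented.

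Experience elsewhere is mixed, so I will test this here before recommending that we stop.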